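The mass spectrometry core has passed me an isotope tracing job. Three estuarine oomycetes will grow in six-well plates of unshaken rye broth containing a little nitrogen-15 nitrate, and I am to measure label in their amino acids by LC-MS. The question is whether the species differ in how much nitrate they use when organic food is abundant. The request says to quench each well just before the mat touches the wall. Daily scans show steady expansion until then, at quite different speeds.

My first concern is whether organic nitrogen will still be abundant by then. A mat in shallow rye broth can remove half the free amino acids while covering a fifth of the surface, and nearly all of them before reaching the wall. Growth continues anyway, so neither scans nor weights would alert me. Some oomycetes use far more nitrate once amino acids are scarce, while others barely change. A late quench could give me an accurate measurement of a species difference that does not exist in well-fed cultures.

Each well needs a broth measurement to establish its stage.

1. I will fill all wells to 3 mm from one batch of labeled medium and keep uninoculated medium as my reference.
2. I will sacrifice pilot wells of each species at roughly 10%, 20%, 40%, 60%, and 80% coverage, calculated as the square of mat diameter over well diameter. The fastest may need several visits a day.
3. After filtering the liquid and precipitating its protein, I will quantify free amino acids and ammonium on the amino acid analyzer. Spent concentration divided by reference concentration is the fraction remaining.
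4. I will schedule each quench for a size that leaves about half or more. My starting guess is 20% coverage, about 16 mm in a 35 mm well, but the pilot overrules it.
5. At the real quench, I will freeze and assay the liquid from every well, because a vigorous inoculum can run ahead of schedule.
6. Only wells inside my preset range of 40–70% remaining will go to LC-MS. If the signal is weak, I will pool qualifying mats.
7. I will verify that the species left similar concentrations and return those values with the enrichments.

That range is a judgment call, since the point where starvation responses begin is not established. Running a few less depleted wells will help me see whether nitrate use has already started to shift.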